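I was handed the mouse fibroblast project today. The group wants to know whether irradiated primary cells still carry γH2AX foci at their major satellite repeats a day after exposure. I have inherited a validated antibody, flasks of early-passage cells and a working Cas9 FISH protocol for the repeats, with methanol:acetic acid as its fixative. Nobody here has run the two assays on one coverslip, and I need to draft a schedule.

I expect few foci after a day of repair, so I cannot afford to lose any. If I simply tack staining onto the FISH protocol, the acid will pull out histones and I could mistake empty nuclei for finished repair. Staining that is already complete should tolerate the acid, so the antibodies go first.

On day one, I will fix in chilled methanol for 5 minutes at −20°C, rinse in PBS, block in 1% BSA and leave the primary overnight at 4°C. Day two starts with an hour of Alexa Fluor 488 secondary at room temperature. Only then come 20 minutes in fresh, cold 1:1 methanol:acetic acid at −20°C, three PBS washes and FISH at 37°C. I will skip formaldehyde, which probably obstructs Cas9.

Counts should hold, but contrast and apparent overlap may slip, so my thresholds must come from finished slides. This order is unvalidated in primary cells, and reports from elsewhere disagree. I will first check that fully processed cells reproduce the methanol-only radiation dose response.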